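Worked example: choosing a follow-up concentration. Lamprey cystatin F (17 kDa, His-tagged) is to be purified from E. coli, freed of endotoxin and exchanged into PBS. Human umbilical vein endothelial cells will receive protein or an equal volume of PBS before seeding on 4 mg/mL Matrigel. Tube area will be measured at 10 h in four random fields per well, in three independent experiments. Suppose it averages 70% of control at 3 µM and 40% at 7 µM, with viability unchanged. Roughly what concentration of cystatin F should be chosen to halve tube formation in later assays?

On Matrigel, endothelial cells attach, move and join into a network of cords within hours. Tube area at 10 h therefore mainly measures how well the cells organise, with little contribution from division. An inhibitor usually reduces this readout along a sigmoid curve whose middle is nearly straight when plotted against the logarithm of concentration. Here the two measurements bracket 50%, so a short interpolation is appropriate. Viability is unchanged, endotoxin has been removed and the buffer is matched, so the decrease can be read as inhibition by the protein.

The target of 50% lies two-thirds of the way from 70% to 40%:

(70 − 50) / (70 − 40) = 2/3.

Moving the same fraction along a logarithmic concentration scale gives:

C = 3 × (7/3)^(2/3) ≈ 5.3 µM.

Linear interpolation gives 3 + (2/3 × 4) ≈ 5.7 µM. The difference between these estimates corresponds to only about three percentage points of tube area, which is smaller than the usual variation in this assay. The choice of curve therefore has little practical effect.

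For preparing the wells, 1 µM of a 17 kDa protein is 17 µg/mL, so 5.5 µM is about 94 µg/mL.

Choose **roughly 5.5 µM cystatin F, or about 90–95 µg/mL**, which should reduce tube area to around half of the PBS control under the same conditions.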